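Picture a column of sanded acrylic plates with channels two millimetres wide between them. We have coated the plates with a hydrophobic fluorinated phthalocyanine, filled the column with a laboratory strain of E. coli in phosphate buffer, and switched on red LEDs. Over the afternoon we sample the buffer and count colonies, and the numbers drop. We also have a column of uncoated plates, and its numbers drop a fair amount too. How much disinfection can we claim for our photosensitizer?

Most of you will want to subtract the uncoated column. But ask what a bacterium touches in each one. In the control it touches rough acrylic, where it can stick and vanish from our samples. In the coated column, that acrylic is covered.

You might guess that a hydrophobic coating grabs even more cells. In fact, a fluorinated coating can nearly eliminate the loss. Subtract the bare column then, and you take away something that never happened in your reactor. You understate the killing, and you may abandon a good material.

So run four conditions: coated and bare, each lit and dark, at least in triplicate. Keep roughness, packing, aeration, temperature and sampling times the same. For each, calculate L, the base-ten logarithm of the initial count divided by the final count.

Look at the bare pair. If they agree, the support explains their loss. Any extra under the LEDs is light or heat damage. Now, assuming independent losses, write:

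Effect = [L(coated, lit) − L(coated, dark)] − [L(bare, lit) − L(bare, dark)]

If the coated dark loss is negligible and the bare pair agrees, you claim essentially the whole reduction. Report the bare loss separately, however large it is.

Next, is the rate sensible? Singlet oxygen travels less than about 200 nanometres in water, so cells must come close, although they need not stay attached. Passive diffusion carries them about √(2Dt). With D near 5 × 10⁻¹³ square metres per second, that is under a tenth of a millimetre in two hours, so expect our channels to work slowly. Check for leaching too: soak coated plates in buffer, then illuminate that buffer with uric acid as a probe.

Finally, the evidence for reduced adhesion is narrow, so always measure that coated dark loss. If it is substantial, or you must exclude light-induced attachment, recover the attached cells, plate them and compare total survivors.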